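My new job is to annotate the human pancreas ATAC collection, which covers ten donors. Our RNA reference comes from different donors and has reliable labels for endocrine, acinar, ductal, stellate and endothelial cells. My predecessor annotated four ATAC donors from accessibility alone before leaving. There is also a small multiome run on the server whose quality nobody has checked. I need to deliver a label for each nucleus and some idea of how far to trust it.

I will build the joint embedding without cell-type labels and bring them in only afterward. My instinct is to train an RNA classifier on the latent layer, but that usually buys nothing, and in GLUE it tends to cost accuracy even on shared types. It can also make ATAC-only populations harder to spot from their uncertainty.

First I will run GLUE on genes and peaks with prior links between them, leaving the counts unbinarized. I will also inspect the multiome run. If it is good, Bridge or GLUE's paired mode is worth trying. At around a thousand ATAC features per cell or fewer, I would not count on any advantage.

Next I will fit a nearest-neighbor classifier to the RNA coordinates, starting at k = 30, and apply it to the nuclei.

Supervision depends on the method, and scDML does benefit, so a test is reasonable. I will use total loss = original loss + λ × RNA cross-entropy, with λ = 0 as the control and the same seeds and readout for every value. My score will be balanced accuracy, meaning the fraction of each shared type's annotated nuclei called correctly, averaged across types. Two annotated donors will select λ, and the other two will judge it. I predict that zero wins, though only my own runs can give the margin, and little is known about carefully tuned weights. I will switch only for a gain larger than run-to-run variation.

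If accuracy is poor, I will examine the data. On the annotated donors, I can remove types found in only one assay, then also match proportions, rerunning each time. Both often help, but they need ATAC labels and so remain diagnostics. Finally, I will correlate each type's expression with its ATAC gene activity over 2,000 variable genes. Types with weak agreement tend to have lower recall, and I will flag them.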